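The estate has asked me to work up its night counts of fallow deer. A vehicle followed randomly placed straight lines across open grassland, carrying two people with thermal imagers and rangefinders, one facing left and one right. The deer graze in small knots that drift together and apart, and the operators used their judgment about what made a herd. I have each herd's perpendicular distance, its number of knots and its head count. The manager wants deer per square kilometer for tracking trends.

A rushed answer could put too many deer on this estate. If I simply fitted a detection curve to herds, it would treat every shortage of distant herds as animals overlooked. But when the vehicle passes through scattered deer, each operator may log a separate herd, while the same scatter across the field looks like one. The curve would add back deer we already have, and including herd size would not stop it.

Redrawing herd boundaries cannot change the number of animals. So I will cut distance into equal bands and graph summed knots and summed head counts before choosing a model.

If those sums are steady while herds become rarer and larger, I will use the steady range as a fixed strip. With half-width w and distance driven L in kilometers, density is the deer inside divided by 2wL. I will try tighter strips as a check, and bootstrap the lines to get intervals and see whether a real decline could be hiding.

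If the sums sag, the imagers probably are losing deer, and I will pull the boundary in or model detection, by knot if positions can be recovered. Even steady sums say nothing about deer bedded out of sight at all distances, so the manager gets a relative index.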